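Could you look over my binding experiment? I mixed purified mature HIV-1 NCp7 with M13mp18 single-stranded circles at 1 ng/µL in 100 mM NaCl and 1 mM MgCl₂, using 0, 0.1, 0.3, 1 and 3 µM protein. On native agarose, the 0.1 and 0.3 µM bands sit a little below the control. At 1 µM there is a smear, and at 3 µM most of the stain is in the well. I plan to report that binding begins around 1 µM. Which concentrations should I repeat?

Concentrate on the range below 0.5 µM, because your lower bands probably already contain bound DNA. NCp7 pulls a loose single-stranded circle into a particle small enough to outrun free DNA, despite its extra mass and reduced charge. Reporting 1 µM would describe aggregation, the later fusion of those particles.

Multiply ng/µL by three to get µM nucleotide. You have 3 µM, so maximal compaction, at one protein per 8–10 nucleotides, should fall near 0.30–0.38 µM NCp7.

Repeat with 0, 0.05, 0.1, 0.2, 0.3, 0.38, 0.5 and 1 µM. Keep your salts, buffer at pH 7.4, and incubate for 30 minutes at 37 °C. Run a 25 cm, 1% agarose gel in 0.5× TBE at 3 V/cm for 17–18 hours, with free DNA in both outer lanes, and stain afterwards.

Record forward movement as binding with compaction, and record smears and well signal separately. Then prepare a just-smearing mixture with both partners more dilute, which should favour the fast band. Confirm individual particles by atomic force microscopy.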